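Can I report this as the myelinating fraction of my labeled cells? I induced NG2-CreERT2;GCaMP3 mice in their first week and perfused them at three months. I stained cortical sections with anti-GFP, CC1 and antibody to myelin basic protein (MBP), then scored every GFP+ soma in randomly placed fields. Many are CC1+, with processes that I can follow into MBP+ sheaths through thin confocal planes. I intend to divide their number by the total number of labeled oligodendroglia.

Yes, go ahead. Myelinating cells tend to be missed in this line when people choose cells by native GCaMP3 fluorescence in live slices, because that signal weakens with maturation. You found yours with anti-GFP in fixed tissue, so inclusion did not depend on how brightly a living cell glowed. The processes you traced into MBP+ sheaths also establish the stage directly. Calculate the fraction for each mouse as planned, summarize across mice, and report it as the myelinating fraction of labeled oligodendroglia.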